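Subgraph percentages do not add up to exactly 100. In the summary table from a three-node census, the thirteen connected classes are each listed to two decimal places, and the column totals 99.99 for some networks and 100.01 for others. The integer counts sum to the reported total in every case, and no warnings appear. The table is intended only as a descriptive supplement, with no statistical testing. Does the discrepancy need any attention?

No, this is ordinary rounding. Each percentage can be off by up to 0.005 percentage points when shown to two decimal places, and the thirteen errors need not cancel, so totals of 99.99 or 100.01 are expected. The check that matters is that the integer counts sum to the reported total, and they do.

Leave the values as they are, since adjusting one to force a total of 100 would make it disagree with its count. The table can go into the supplement with the footnote "Percentages may not sum to 100 because of rounding."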